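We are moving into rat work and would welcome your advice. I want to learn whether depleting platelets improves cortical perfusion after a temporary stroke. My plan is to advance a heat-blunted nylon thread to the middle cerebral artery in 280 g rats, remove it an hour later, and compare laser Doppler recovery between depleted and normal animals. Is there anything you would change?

Check your normal rats first. Plain thread blocks mechanically, so most flow may return regardless of platelets, masking any benefit of depletion. If it does, give the thread a platelet-activating surface. After blunting and disinfection, dip it repeatedly in 1 mg/ml fibrillar aggregometry collagen and let it air-dry. In mice, about 5 µg per filament may roughly halve recovery, but that guidance is preliminary and the rat load is unestablished. Pilot coated and plain threads of the same diameter, adjusting the load for persistently reduced flow with acceptable survival. Then test depletion.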